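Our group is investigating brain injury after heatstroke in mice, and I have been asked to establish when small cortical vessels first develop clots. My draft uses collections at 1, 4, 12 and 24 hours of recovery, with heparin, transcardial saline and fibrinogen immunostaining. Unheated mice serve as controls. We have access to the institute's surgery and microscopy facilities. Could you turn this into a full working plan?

The essential change is to look for clots while blood is still circulating. Early coagula can travel, stick briefly and dissolve. A flush leaves mainly lodged material, so your draft risks a late onset date, and flushed controls would give no warning.

1. Assign heated and unheated mice to live imaging at each time, prioritising the earliest. Leave out heparin, which inhibits the process you are timing.
2. Give 100 µL of green fluorescent fibrinogen at 1.5 mg/mL intravenously, 48 and 24 hours before imaging.
3. Label plasma for the session with 2% Evans blue at 4 mL/kg intraperitoneally.
4. Thin the skull under anaesthesia. Pause often and irrigate, because drilling heat can injure the vessels.
5. Acquire two-photon stacks at four to six sites. Record time series lasting 15–45 minutes, since snapshots can miss passing coagula.
6. Score moving coagula and stationary occlusions separately. Aggregates look bright against dim flowing fibrinogen. Also log dark segments without flow, which may hold unlabelled clots.
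7. Perfuse and stain the same brains. If coagula seen in life are absent from sections, histology is missing that stage.
8. To examine deeper regions, add unperfused animals at each time. Decapitate under deep anaesthesia, promptly remove and halve the brain, and fix it in cold 4% paraformaldehyde for about 24 hours before cryoprotection. Plasma will stain, so count aggregates confirmed by fibrin-specific or platelet labelling. Set thresholds on unheated, unperfused brains with equal fixation delays.
9. Compare each preparation with its own controls, counting each mouse once. Give separate times for first coagula and first perfusion-resistant deposits. If one hour is positive, sample sooner.

The supporting evidence is thin and comes from cerebral malaria, with washout inferred rather than demonstrated. Step 7 checks for a mismatch in your model, although turnover or small groups could contribute to one. Pilot the immersion arm before relying on it.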